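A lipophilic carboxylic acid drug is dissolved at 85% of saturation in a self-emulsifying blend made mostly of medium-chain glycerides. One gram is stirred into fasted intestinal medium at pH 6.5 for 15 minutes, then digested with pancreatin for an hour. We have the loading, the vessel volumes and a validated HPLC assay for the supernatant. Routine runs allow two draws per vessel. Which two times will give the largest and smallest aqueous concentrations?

The times follow from what the centrifuge separates. At any moment, the mass balance is:

Aqueous drug = total drug − drug in dense oil − precipitated drug.

Before digestion, a fine emulsion stays in the supernatant, so the drug in its droplets counts as aqueous. Both subtracted terms are small, and the concentration can approach the total.

Once enzyme is added, drug can move within minutes into a dense oil and some precipitate. Both terms grow, and the aqueous concentration collapses. Early digestion products may exceed the medium's solubilising capacity, although that explanation is unconfirmed.

Later, some drug returns to the supernatant. The curve therefore runs high, low, then partly back up. Its minimum lies early in digestion, and a 60-minute draw can miss most of the fall.

This gives the procedure.

1. If possible, pilot the intended loading and enzyme activity, sampling during dispersion and at 5, 10, 15, 30 and 60 minutes of digestion. Add an earlier draw if the exact minimum matters.
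2. **Take the high sample just before adding pancreatin.**
3. **Take the low sample about 5 minutes afterwards**, or at the pilot's minimum. Inhibit lipase immediately.
4. Spin both at 9,800 g and 37 °C for 15 minutes. Collect supernatant without touching the oil just above the pellet.
5. Assay uncentrifuged material too. Percent aqueous is 100 × aqueous concentration / total concentration, with both corrected for dilution by enzyme and titrant.
6. Check that the first result is near the total and the second well below it. If not, revisit the time course.

The derivation assumes that little separates before digestion, which can fail for lipophilic salts loaded at roughly 10% by weight or more. Surfactant-rich blends may form no dense oil. The timing rests on one acid and its salts, so the pilot is your check that it transfers.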